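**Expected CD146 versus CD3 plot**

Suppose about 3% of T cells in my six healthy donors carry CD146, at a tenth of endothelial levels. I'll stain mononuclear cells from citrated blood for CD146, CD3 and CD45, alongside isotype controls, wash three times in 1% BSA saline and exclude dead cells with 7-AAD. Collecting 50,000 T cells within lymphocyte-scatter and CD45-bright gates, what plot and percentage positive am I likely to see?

Your 3% would amount to about 1,500 events among 50,000 T cells, so that is the number any artefact has to compete with.

One candidate is a T cell stuck to a circulating endothelial cell, which would register as positive for CD3, CD45 and CD146 together. However, healthy blood contains roughly a few to a few tens of endothelial cells per millilitre, against about a million T cells. Even if every one paired with a T cell and survived preparation, you would collect only around one such event per sample. Most of those pairs would also fall outside the lymphocyte scatter gate, and they would carry full endothelial brightness. They can't materially change your percentage.

The more relevant question is whether a tenth of endothelial staining clears background. Endothelial cells express CD146 strongly, and lymphocytes have low autofluorescence, so one log lower should still be detectable with a reasonably bright conjugate and proper compensation. Your washes, dead-cell exclusion and scatter gate remove most sources of nonspecific signal, and the isotype will indicate what remains. A threshold admitting roughly 0.1–0.3% of negative cells contributes 50–150 events, well short of 1,500. It may clip the dimmest true positives, giving a modest undercount.

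With CD3 on the horizontal axis and CD146 on the vertical, you should see a dense CD3-positive, CD146-negative cloud at lower right, with a small, dim population rising directly above it, probably as a shoulder or tail more than a fully separate island. Its intensity should centre about a log below where endothelial cells would sit. B and NK cells will lie at lower left, mostly negative, and there should be essentially no endothelial-bright events within your gates. Expect close to 3% of T cells to score positive, roughly 2–3% after thresholding, with some spread among your six donors.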